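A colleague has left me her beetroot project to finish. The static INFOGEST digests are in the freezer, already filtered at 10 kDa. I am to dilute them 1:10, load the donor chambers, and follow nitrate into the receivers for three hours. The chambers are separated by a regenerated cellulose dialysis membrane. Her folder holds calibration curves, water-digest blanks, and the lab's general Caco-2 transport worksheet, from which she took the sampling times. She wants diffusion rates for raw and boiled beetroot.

Digest filtered at 10 kDa can loosen the junctions between living Caco-2 cells even when viability appears normal, which is why 3 kDa is preferred for monolayers. Labs disagree about the effect, so with cells I would check resistance myself. My barrier, though, is cellulose, and it has no junctions to loosen. I will use the frozen filtrates as they are, subtract the blanks, and plot cumulative receiver nitrate against time. The initial slope divided by membrane area gives me the diffusion flux for each preparation.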